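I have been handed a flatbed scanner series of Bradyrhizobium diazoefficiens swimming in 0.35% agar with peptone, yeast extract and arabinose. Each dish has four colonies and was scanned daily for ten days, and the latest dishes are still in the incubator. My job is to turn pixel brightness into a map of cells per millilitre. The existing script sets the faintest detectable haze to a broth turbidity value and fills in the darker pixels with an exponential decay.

I cannot let the script fill those pixels. A thin, hazy agar layer can hide many cells, and swimmers may run ahead of the visible front. I should expect roughly 10⁷ CFU/ml at 4 mm outside the edge and 10⁸ between colonies, whereas the script's approach gives about 10⁵ a few millimetres out, perhaps 100-fold too low. Those guides come from one strain, so I will dilute and plate agar from several measured distances and anchor the map to those counts. My blank will be a separate, uninoculated dish.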